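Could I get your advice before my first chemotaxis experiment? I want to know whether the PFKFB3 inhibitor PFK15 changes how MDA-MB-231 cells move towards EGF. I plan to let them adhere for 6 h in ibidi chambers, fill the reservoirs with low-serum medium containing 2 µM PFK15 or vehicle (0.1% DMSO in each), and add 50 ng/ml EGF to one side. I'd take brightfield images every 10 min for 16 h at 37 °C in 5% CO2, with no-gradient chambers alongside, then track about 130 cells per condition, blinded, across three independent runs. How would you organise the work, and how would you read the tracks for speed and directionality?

Migration varies from day to day, so each run should contain all four conditions: vehicle and PFK15, each with and without the gradient. Seed them from one suspension, sparsely enough to follow single cells, and put drug or vehicle in both reservoirs so that only EGF is graded.

Could the DMSO shift your baseline? It would have to affect motility at 0.1%, which these cells generally tolerate well, and every chamber gets the same amount. It won't account for a difference between drug and vehicle.

For tracking, aim for 40 to 45 cells per condition per run, and decide beforehand how to handle cells that divide, die or leave the field. Speed is path length over time. Directness is net displacement over path length, which tells you how straight a cell travels in any direction. Steering is captured by the forward migration index (FMI), the displacement along the gradient over path length. Vehicle cells should have a positive FMI towards EGF, with values near zero perpendicular to the gradient and in the no-gradient chambers.

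Run it as planned, and compare the means paired by run, with n = 3. Lower speed with unchanged FMI means PFK15 slows cells that can still steer. An FMI falling towards the no-gradient value at normal speed means it impairs steering, and a fall in both means it affects movement and guidance.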